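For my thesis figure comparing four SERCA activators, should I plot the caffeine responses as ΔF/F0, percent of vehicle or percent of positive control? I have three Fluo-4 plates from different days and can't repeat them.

Plot percent of vehicle, calculated from ΔF/F0 within each plate. That reduces day-to-day differences and shows directly how much each activator changes the response.

Subtract background, calculate peak ΔF/F0 for each well, and divide by that plate's mean vehicle value. Average the replicate wells, then show three points per compound, with a different symbol for each day, the overall mean and a line at 100%.

- Plain ΔF/F0 is better if vehicle responses agree closely across days, and it makes a useful supplementary panel either way.
- Percent of positive control is better only if that control gave a large, consistent effect on every plate. Otherwise it adds noise to every value. If yours is CDN1163, it can also slow calcium clearance, at least in HL-1 cells, which may inflate its peak.

Run statistics on the log of the plate-mean ΔF/F0 values, using ANOVA with plate as a block and Dunnett's comparisons against vehicle. Your n is three, so give effect sizes and confidence intervals. If compounds were on different plates, compare each with its own vehicle and be cautious about ranking them.

Before plotting, check raw F0 by treatment, because a compound that raises the baseline will look weaker by ΔF/F0. If one does, show F0 and ΔF alongside. Check half-decay in your existing traces too, and flag any compound that is much slower than vehicle. Label the axis "Caffeine response (% of vehicle)", since the peak reflects releasable store calcium and is only indirect evidence of SERCA activity.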